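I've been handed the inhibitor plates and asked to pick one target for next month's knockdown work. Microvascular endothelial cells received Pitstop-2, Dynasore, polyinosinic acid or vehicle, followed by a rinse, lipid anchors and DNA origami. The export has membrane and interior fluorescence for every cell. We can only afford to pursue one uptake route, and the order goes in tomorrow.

Ranking by interior loss could send us after whichever drug most disrupted attachment. Even lipid-anchored origami may bind less after pretreatment, so I expect both columns to drop.

I'll subtract background and divide each column by its vehicle value. A route makes my shortlist if its interior ratio sits well below its membrane ratio. That's only approximate, since uptake isn't proportional to binding, so I'll request an origami dilution series in vehicle cells to compare uptake at equal binding. Evidence for this effect is limited, and our membrane column will show whether it applies.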